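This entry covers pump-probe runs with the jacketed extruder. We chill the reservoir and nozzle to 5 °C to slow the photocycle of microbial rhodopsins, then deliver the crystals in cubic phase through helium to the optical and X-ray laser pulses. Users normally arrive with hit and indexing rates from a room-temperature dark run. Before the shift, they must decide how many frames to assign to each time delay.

1. Verify that the lipid remains cubic at 5 °C. Monoolein can crystallize below about 17 °C, which would invalidate these steps.

2. Record warm and cold video with the X-rays firing, and divide the mean cold diameter by the warm one to obtain r. Use dozens of readings each. This step matters most, because stiffened lipid can run wide and form lumps instead of detaching. Neither the bore size nor an offline test captures that fully.

3. Convert the warm hit fraction W to a cold estimate, H = 1 − (1 − W)^r. A longer path holds more crystals, and a rough doubling is possible.

4. Expect about −(1 − H)ln(1 − H)/H of hits to index, since the remainder contain multiple crystals. Total indexed frames should still increase, so try multi-lattice indexing before diluting.

5. Run a short cold pilot, and divide each delay's target by the indexed frames per recorded frame. The estimate rests on sparse evidence and may shift with pulse conditions.

6. Recheck excitation and illumination timing, because the pump light must also cross the thicker, less regular stream.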